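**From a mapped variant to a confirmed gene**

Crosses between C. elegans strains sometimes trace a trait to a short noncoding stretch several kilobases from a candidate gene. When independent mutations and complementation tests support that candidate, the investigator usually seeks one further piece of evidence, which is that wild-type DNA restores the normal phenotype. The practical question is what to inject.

Most people first choose one fosmid containing the gene and the mapped stretch. Yet mapping detects only strain differences, and essential shared elements may lie far away in either direction. Begin instead with overlapping fosmids that provide about 25–40 kb on both flanks. Injected together at roughly 10 ng/µL each with a marker, they can recombine within arrays. Test each clone separately as well. If only the mixture rescues, shorten each end to find what is required, since this range comes from one locus and is not a known minimum.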